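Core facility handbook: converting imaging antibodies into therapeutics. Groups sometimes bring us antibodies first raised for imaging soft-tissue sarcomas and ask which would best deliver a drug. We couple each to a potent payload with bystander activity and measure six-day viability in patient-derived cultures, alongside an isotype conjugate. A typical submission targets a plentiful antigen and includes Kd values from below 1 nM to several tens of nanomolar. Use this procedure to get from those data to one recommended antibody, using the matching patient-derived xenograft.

1. Admit candidates on binding and uptake. Confirm internalization and specific cell binding after conjugation, titrating far above Kd so that weaker binders get a fair test. Reject those that fail either check or conjugate poorly.

2. Never reject a moderate binder for merely matching the isotype in culture. Potent conjugates kill through fluid uptake or released drug, often before a fast-dissociating antibody occupies much antigen. Calculate C/(C + Kd), with C equal to the isotype IC50. For C of 0.5 nM and Kd of 35 nM, this is under 2%, leaving avidity aside. Such an antibody can fail the mildest pass/fail screen and still control tumors best.

3. Report viability as a description of payload sensitivity and background killing. Include antigen-negative cells, which help show how much death is independent of the target.

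4. When animals are limited, retain varied affinities and epitopes. Filling the slots by culture potency favors tight binders, which tend to lodge around vessels and disappear faster through their target.

5. Match molar dose and drug loading in the xenografts, and include the isotype conjugate. This is where target dependence is established.

6. Cut the dose to about a third, repeatedly, until candidates differ, and measure tumors for six to seven weeks. High doses compensate for poor delivery, and short studies end before relapse.

7. Stain tumors for the administered IgG at 24 to 72 hours, and assay circulating antibody for no less than three weeks. These measurements test the penetration and clearance explanations. Blood levels may diverge only after the first week.

8. Recommend on sustained low-dose control together with tolerability, because an effective carrier may still require a different payload.

Tell submitters that this practice rests on limited evidence and defines no ideal affinity. The benefit may be modest with topoisomerase inhibitors, and may not extend to sparse antigens, blood cancers or payloads without bystander activity. Their own dose series is the check.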